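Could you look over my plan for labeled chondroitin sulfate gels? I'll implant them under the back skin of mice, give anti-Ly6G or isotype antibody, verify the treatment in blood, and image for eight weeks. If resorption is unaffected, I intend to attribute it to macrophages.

Add implant counts before making that attribution. Hyaluronic acid cryogels in mice retain some neutrophils despite near-complete blood depletion, so their continued breakdown cannot exclude those cells. Your material may do likewise.

Harvest gels and adjacent tissue from both groups on day 1 and near the control half-life. Stain intracellular Ly6G, because treatment obscures the surface marker. If neutrophils linger, test gp91phox deficiency and irradiation with marrow recovery. Both affect macrophages as well, so neither separates the two. Credit macrophages if deleting gp91phox specifically in their lineage slows resorption.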